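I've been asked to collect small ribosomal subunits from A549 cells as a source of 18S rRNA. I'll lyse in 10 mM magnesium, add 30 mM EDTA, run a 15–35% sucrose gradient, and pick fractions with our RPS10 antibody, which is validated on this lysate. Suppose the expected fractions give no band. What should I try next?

Most people would blame the antibody, but it works on this very lysate. I'm more struck that I'd be tracking a particle by a passenger, after deliberately weakening its structure. Treatments that open things up can shed their components too. Continuous detergent, used to admit antibodies into Toxoplasma cysts, can extract a protein from older cysts' edges, making it seem naturally absent there.

My equivalent is EDTA, which unsettles rRNA folding by taking its magnesium. A blank blot could make me throw away a good yield.

RPS10 in particular seems to be stripped completely at this dose, and RPLP0 partly leaves the large subunit, so neither can guide me. I'll keep every fraction and find 18S and 28S on an RNA gel. I'll also blot the top fractions, where released RPS10 should be, beside an untreated gradient. Then I'll pool wherever intact 18S peaks.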